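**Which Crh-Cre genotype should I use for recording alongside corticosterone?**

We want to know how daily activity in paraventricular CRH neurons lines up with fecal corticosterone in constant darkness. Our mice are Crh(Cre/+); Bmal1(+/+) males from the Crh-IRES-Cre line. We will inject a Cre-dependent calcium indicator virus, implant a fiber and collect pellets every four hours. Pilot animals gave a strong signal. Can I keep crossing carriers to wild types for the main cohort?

**Best answer:** Yes, keep that cross. Cre copy number becomes a concern when you use this driver to delete floxed Bmal1. One copy can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact, so that job calls for two copies and homozygous Cre-only controls. Reports vary between labs, so anyone attempting it should check by staining. Your Bmal1 alleles are wild type, and you have nothing to delete. Cre only needs to switch on the indicator, which it already does. Record from heterozygotes and confirm expression and fiber placement afterward.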